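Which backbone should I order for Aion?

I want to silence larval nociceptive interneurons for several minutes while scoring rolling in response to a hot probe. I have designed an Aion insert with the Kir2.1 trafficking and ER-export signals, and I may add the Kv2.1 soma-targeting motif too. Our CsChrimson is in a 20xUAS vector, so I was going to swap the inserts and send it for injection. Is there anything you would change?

Change the backbone to 5xUAS, such as pUAST-attB. The attP2 site is a workable choice. With those signals, Aion can silence at 5xUAS, while 20xUAS can impair behavior before activation. Light might still reduce rolling significantly, but the depressed starting level would make you underestimate the neurons' role. Don't rely on Kv2.1, whose benefit in mammalian neurons may not carry over.

When the flies arrive, first compare unlit, retinal-fed driver-plus-Aion larvae with driver-only and effector-only larvae. If they differ, eliminate stray light, which Aion integrates over minutes, then give 595 nm closing light and retest. A lasting deficit means you should reduce expression.

Next, score rolling before opening, after about 5 seconds of 460 nm light at 8 mW/cm², and after closing. Benchmark against GtACR1 under your driver. Add UAS copies only if inhibition stays weak with enough retinal and light.

Support for 5xUAS comes from one neuron type, so those checks matter. For KCR1, I would start with its validated 20xUAS lines.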